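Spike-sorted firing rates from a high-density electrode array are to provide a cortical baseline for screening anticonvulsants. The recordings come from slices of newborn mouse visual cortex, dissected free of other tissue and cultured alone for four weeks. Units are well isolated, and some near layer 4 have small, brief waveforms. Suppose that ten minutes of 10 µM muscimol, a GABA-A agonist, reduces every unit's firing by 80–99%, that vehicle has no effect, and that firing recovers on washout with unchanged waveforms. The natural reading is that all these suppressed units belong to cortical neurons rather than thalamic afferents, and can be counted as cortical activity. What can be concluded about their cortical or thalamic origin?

For these units to be cortical, the tissue must contain no surviving thalamic source of spikes. Muscimol is an imperfect test of that. In an intact animal, local muscimol can silence cortical cell bodies while afferents continue firing, because their own cell bodies lie far from the drug. In a treated slice that separation is lost, and axonal GABA-A receptors can also alter excitability. The vehicle, washout and stable waveforms support real, reversible inhibition, but they do not identify where a neuron came from.

The preparation is more informative. A thalamic afferent needs a thalamic cell body to sustain it, and this cortex was dissected free of other tissue and cultured alone. Thalamic axons present at birth were severed at dissection. Such fragments degenerate within days and cannot plausibly supply sustained firing four weeks later. Regrowth would require thalamic neurons in the culture, which the stated dissection excludes, especially as the thalamus is anatomically separate from visual cortex.

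The small, brief waveforms near layer 4 would raise the question of afferents in vivo. Here they are compatible with fast-spiking interneurons or the axons of cortical neurons, both of which are cortical sources. A dense array can record one neuron at both its soma and its axon, which matters for counting cells but does not change their origin. Likewise, the 1–20% of firing that remains needs only incomplete inhibition to explain it.

The units can therefore be counted as cortical activity, including those with brief waveforms. That conclusion rests on four weeks of isolated culture, while muscimol shows that the activity is sensitive to GABA-A activation. I would use the baseline as planned, with no further control for thalamic origin.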